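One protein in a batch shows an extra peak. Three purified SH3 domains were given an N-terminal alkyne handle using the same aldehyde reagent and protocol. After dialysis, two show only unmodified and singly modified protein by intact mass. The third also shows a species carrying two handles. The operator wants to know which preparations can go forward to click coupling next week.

Hold back the third, including its singly modified fraction, whose handle could occupy the second site. Even nominally terminus-specific 2-pyridinecarboxaldehydes can bind durably at positions that are neither terminal nor lysine, though examples are few. Establish the position by digestion and tandem mass spectrometry, or replace the reagent.

Because behavior differs for every domain–reagent combination, compare several pyridinecarboxaldehydes and another class, such as a triazolecarbaldehyde, on each domain. Dialyze for the planned storage period and repeat the spectra, since clean conjugates can also decay. Advance whichever combination keeps the most single, terminal handle for each domain.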